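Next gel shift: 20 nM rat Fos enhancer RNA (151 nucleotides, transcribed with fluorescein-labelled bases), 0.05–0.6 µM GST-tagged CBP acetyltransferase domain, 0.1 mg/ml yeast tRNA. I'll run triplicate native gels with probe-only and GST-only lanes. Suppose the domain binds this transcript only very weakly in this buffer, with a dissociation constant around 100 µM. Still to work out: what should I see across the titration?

The expected occupancy follows from the protein concentration divided by the sum of that concentration and the dissociation constant. With 20 nM probe and such weak binding, protein depletion by the probe is negligible. The bound fraction is about 0.05% at 0.05 µM and 0.6% at 0.6 µM. Complexes this weak also tend to dissociate during electrophoresis, and any competition from tRNA would lower the signal further.

Binding to fluorescein could in principle produce a shift unrelated to the RNA. However, shifting even a tenth of the probe at the highest concentration would require an effective dissociation constant near 5 µM, about twentyfold tighter than supposed. Several labels per transcript and GST dimerisation could add some avidity, but nothing here suggests dye binding of that strength, and the GST-only lane checks the tag's contribution.

The gel should therefore show a free-probe band of essentially constant intensity and position across the titration, with no discernible shifted band, matching the probe-only and GST-only lanes. That result would indicate a dissociation constant well above the tested range, without establishing that binding is absent. Measuring an affinity near 100 µM would require tens to hundreds of micromolar protein, preferably in a solution equilibrium assay.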